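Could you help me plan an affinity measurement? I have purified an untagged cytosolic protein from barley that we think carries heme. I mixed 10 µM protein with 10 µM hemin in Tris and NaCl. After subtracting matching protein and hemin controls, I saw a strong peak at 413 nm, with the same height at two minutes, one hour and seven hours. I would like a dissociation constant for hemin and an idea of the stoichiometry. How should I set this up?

An ordinary titration will do. Some suspected carriers, notably TANGO2-family proteins, can take hours to develop a Soret peak with ferric hemin. When an early scan shows little, they need a six-hour comparison with and without reductant. Your peak was complete at two minutes and then held steady, so that comparison is unnecessary.

Prepare separate tubes of 10 µM protein with 0–30 µM freshly dissolved hemin in your present buffer, keeping any DMSO constant. Make a hemin-only tube for every concentration and one protein-only tube. Leave them in the dark for ten minutes, scan, and subtract both buffer-corrected controls to obtain ΔA at 413 nm.

Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P is total protein, H is total hemin, and S = P + H + Kd. This form allows for depletion of free hemin. Saturation near 10 µM suggests one heme per protein. Report Kd as apparent, and if the curve turns a sharp corner, repeat with less protein to resolve it.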